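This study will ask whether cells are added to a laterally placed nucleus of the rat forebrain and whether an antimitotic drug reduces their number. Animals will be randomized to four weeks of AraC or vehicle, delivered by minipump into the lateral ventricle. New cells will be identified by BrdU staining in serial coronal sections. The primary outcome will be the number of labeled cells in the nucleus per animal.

Both groups will receive BrdU intraperitoneally, because limited evidence suggests that ventricular infusion of either drug misses lateral progenitors. Since successful labeling does not establish suppression, a preliminary cohort will be counted in the target and in a periventricular control region. For each, knockdown will equal 1 − (mean AraC count ÷ mean vehicle count). The main study will begin only if both show knockdown. Failure in both will prompt delivery and dose checks. Suppression confined to the control region will indicate probable lack of reach, requiring validated local infusion or a different target.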